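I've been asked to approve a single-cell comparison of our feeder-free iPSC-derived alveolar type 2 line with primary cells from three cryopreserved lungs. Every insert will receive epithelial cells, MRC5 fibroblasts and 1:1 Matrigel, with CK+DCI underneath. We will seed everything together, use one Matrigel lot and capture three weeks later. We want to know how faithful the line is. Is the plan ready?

What gives me pause is that one recipe covers cells with quite separate backgrounds. Each has its own comfortable range, and whichever lies further from the recipe will look worse than it is. I remember that a DNA-based sensor can appear dead at one temperature and work at another, probably because the strand starts out folded differently.

Our equivalent of that temperature is three weeks among fibroblasts. Primary cells need this, but MRC5 is known, at least in one derived line, to reduce SFTPC and produce a KRT17-positive transitional subset within seven days. The derived cells would also be confluent long before capture. I would probably report an unfaithful line after having altered it myself.

I'll send the plan back with two changes. The derived cells will stay feeder-free, at 400 cells/µL in Matrigel droplets, with fibroblast-free inserts to control for format. They will also be plated just seven days before capture, whereas primary cells go in 21 days before, at 5,000 per insert with 50,000 fibroblasts. I'll adjust those dates from a growth pilot so that both reach similar confluence together.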